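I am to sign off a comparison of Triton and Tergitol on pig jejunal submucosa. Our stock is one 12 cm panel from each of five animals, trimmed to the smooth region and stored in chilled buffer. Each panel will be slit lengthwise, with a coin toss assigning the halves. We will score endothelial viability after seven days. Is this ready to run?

I pause at giving each treatment its own side of a specimen. If the sides hold different material, I could report a built-in difference as something we caused. With a full-width jejunal sheet, that cut can send smooth tissue to one bath and wrinkled tissue to the other. Smooth tissue's viability advantage, around 40 percentage points, can overturn the detergent ranking while DNA, collagen and histology look alike.

But that requires two regions to separate, and our panels contain only one. Both halves will be smooth, so this is already a comparison within a region. The coin toss takes care of ordinary local variation.

I'll approve it as written. We will slit, assign, process and seed, then take one day-7 difference per pig and report the mean and confidence interval for smooth submucosa.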